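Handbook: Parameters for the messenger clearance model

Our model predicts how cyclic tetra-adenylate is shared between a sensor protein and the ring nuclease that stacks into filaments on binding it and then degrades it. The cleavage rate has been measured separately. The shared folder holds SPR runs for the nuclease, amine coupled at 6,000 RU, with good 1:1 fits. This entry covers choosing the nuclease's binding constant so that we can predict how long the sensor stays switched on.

1. Set the existing KD aside. Crowded subunits can assemble and cleave, and departing products mimic dissociation. Binding could look tens of times weaker, and the model would count cleavage twice.
2. Couple about six surfaces from twofold protein dilutions, because spacing hinders assembly.
3. Run the messenger and a non-cleavable analogue on each. Turnover is indicated if only the messenger's KD falls with density.
4. Enter the messenger's low-density plateau, once the analogue agrees.
5. Never simply rescale the old value, because evidence for the error's size is thin.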